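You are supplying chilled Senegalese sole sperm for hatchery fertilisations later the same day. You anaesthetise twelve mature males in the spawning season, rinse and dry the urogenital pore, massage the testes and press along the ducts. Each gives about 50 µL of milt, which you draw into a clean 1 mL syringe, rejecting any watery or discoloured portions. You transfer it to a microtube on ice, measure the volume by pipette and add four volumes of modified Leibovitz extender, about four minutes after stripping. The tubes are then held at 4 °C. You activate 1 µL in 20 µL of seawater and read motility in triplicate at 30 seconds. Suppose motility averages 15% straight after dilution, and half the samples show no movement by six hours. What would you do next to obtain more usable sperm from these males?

Motility of 15% tells me how many cells can still swim when I add seawater, which may be far fewer than could swim when they left the duct. These males are mature and in season, and small volumes are normal for sole. They might simply produce poor sperm, but I cannot infer that until I have accounted for what happens after stripping.

The assay seems an unlikely culprit. Twenty volumes of seawater overwhelm the extender and provide an ample osmotic trigger, and triplicates limit counting error. Reading at 30 seconds may miss the peak, but a fixed delay cannot explain the loss over six hours. Storage at 4 °C in a Leibovitz extender is reasonable, and motility is already low before storage begins.

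That leaves collection and the four undiluted minutes. Urine and milt leave through the same region, and pressing along the ducts can also squeeze the bladder. Drying the pore removes seawater but does nothing about urine arriving from inside. Rejecting watery portions catches gross contamination, yet a few clear microlitres could pass unnoticed in 50 µL. Urine changes the pH and ionic surroundings that keep sperm quiescent, and it can damage them or trigger them prematurely. Since their swimming lasts only a minute or two, affected cells could be spent before the extender arrives. Ice would slow that process without removing its cause.

This would produce both a low initial count and poor survival, and I would wrongly blame the fish. Stripping harder could add more urine, while changing the storage medium would come too late. I am fairly confident that the delay is harmful, though less sure how much motility I can recover.

I would collect straight into a syringe preloaded with about 200 µL of chilled extender, mix immediately, and obtain the milt volume by weighing. On the first occasion, I would also handle a portion from each male the old way, alternating which comes first, and compare motility at once and at six hours.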